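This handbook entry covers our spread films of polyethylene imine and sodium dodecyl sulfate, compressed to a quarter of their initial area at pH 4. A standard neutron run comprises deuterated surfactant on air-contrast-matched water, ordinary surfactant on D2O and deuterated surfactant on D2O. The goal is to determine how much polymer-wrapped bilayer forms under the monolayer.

Share the monolayer across contrasts, but test a separate coverage of extended structures for each, allowing zero. Assembly may depend on isotopic composition, although the mechanism is unproven. Coverage of around two fifths in two contrasts can become undetectable with deuterated surfactant on D2O.

1. Before beamtime, simulate every contrast from zero to beyond the expected coverage, so that you recognize either outcome. Begin deuterated surfactant on D2O with only the monolayer and its bound polymer, removing both the bilayer and the polymer below it.

2. Calculate each layer's scattering length density as Σφᵢρᵢ, using component volume fractions and densities corrected for proton exchange. This shows what is visible. Deuterated bilayer almost matches D2O, so that contrast detects patches mainly through their polymer.

3. Tie the chain, headgroup and bound-polymer parameters across contrasts. Require equal moles of chains and headgroups, because each molecule supplies one of each.

4. Tie the extended layers' thicknesses, but free the bilayer and underlying polymer fractions by contrast. Compare with a fully shared fit, and retain the separation only if it is clearly better. Do this before adjusting the bound polymer to rescue one curve, since that would spread the error to every contrast. This step matters most, because two agreeing curves do not predict the third.

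5. Sum the surfactant excess over layers as Γ = Σφd/(N_A V), where d is thickness, N_A is Avogadro's number and V is molecular volume. Check it against air-contrast-matched data at Q = 0.01–0.03 Å⁻¹. A full monolayer holds about 4.2 μmol/m², so more supports extended structures, for that composition only.

6. Record a zero as "no extended structures resolved." Film variability or misassigned polymer could contribute, so repeat the film and run ellipsometry on each composition.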